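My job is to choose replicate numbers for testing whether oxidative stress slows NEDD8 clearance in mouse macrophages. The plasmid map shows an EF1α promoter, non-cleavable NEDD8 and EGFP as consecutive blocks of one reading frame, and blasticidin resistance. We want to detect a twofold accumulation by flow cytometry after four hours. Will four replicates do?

To calculate power I must convert a change in protein into a change in light, and here the light comes from a domain with another attached right at its beginning. Tags in that position can stay unlit, probably because they don't fold or mature well. Repetition reduces noise but leaves that bias untouched.

If stress doubled our fusion, fluorescence might hardly shift, and the little we saw might come from traces of cleaved EGFP. I could end up with a very precise false negative.

Since direct NEDD8-EGFP is almost dark in mammalian cells, recloning comes first. I'll add an eight-residue spacer, which should restore brightness and preserve quick degradation. Then I'll block ubiquitin E1 in our macrophages with 10 µM MLN7243 for two hours, and compare fluorescence gained per unit of blotted protein gained against a reliable destabilized GFP. Once those are comparable, I'll set replicate numbers from the new reporter's variability.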